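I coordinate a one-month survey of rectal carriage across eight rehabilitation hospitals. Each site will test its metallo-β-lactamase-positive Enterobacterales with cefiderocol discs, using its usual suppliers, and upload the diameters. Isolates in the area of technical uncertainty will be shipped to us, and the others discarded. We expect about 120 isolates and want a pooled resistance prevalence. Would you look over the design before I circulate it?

Change the shipping rule so that nothing is discarded. Your design treats zones below the uncertain range as proof of resistance, yet in these organisms many can belong to susceptible isolates. Cefiderocol uptake depends on iron availability, and differences in agar and discs could also make one hospital look worse than another.

With about 120 isolates, I would collect them all and run central microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Use 5 × 10⁵ CFU/mL, incubating in air at 35 ± 1°C for 18 ± 2 hours. The endpoint is the first well with just faint haze or a button under 1 mm. Prevalence is the number with endpoints above 2 mg/L, subject to current breakpoints, divided by all isolates tested.

If money is short, accept clearly susceptible discs and ship every other isolate. Little is known about how the error varies between suppliers, so tabulate each site's zones against the broth categories, keeping those above, within and below the uncertain range separate. Have a reference laboratory verify some discrepancies.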